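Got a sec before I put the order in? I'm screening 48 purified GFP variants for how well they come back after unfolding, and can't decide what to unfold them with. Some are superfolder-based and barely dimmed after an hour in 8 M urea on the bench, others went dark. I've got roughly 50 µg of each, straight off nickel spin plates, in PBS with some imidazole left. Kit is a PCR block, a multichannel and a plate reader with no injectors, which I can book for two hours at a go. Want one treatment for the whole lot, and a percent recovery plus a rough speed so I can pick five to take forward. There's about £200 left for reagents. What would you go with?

Order guanidine hydrochloride and use it with heat, which should unfold even the superfolders. A 100 g bottle fits your budget.

- Mix 5 µL of protein at about 0.2 mg/mL with 30 µL of buffered 7 M guanidine. Heat at 95 °C for five minutes, cool, and check they're dark.
- Dilute 4 µL into 196 µL of 50 mM Tris pH 8, 100 mM NaCl, 1 mM DTT and 0.01% Tween 20 in black plates.
- Read immediately for 90 minutes, alongside unheated controls with matching final guanidine.

Rank by percent of control, then half-time. A slow final climb may be immature protein forming its chromophore and inflating recovery, so settle close calls on the early rise. Stagger the columns and note their start times, since the fastest may finish much of their recovery during loading. Pilot one superfolder and one fragile variant first.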